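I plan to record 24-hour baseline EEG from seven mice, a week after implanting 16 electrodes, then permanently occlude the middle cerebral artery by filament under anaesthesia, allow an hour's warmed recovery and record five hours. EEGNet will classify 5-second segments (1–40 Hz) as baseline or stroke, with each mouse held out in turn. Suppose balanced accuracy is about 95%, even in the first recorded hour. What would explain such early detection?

Your two classes differ in more than ischaemia: only the later recordings follow anaesthesia and neck surgery. Holding out each mouse won't cancel that, because every mouse shares the sequence. To explain the result alone, those after-effects would have to make nearly every segment distinguishable from normal sleep and waking for five hours. Assuming isoflurane, most of the drug clears within your recovery hour, and warming limits hypothermic slowing. Milder postoperative changes could help the classifier, especially early, while a long-acting injectable anaesthetic would matter considerably more.

Compare that with the occlusion. Synaptic activity fails within seconds to minutes of severe ischaemia, and a permanent filament affects much of one hemisphere. Your first recorded hour begins at least an hour into that insult, so the electrical change should be large and sustained well before the infarct matures.

The likeliest explanation is therefore ischaemia itself: reduced amplitude, loss of faster activity and relatively more delta over the occluded side, which 16 electrodes and five-second segments should readily capture. Check that the changes are lateralised and persist through hour five, since anaesthetic effects should be bilateral and fade. Sham-operated mice would be needed to quantify how much of the 95% is stroke-specific.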